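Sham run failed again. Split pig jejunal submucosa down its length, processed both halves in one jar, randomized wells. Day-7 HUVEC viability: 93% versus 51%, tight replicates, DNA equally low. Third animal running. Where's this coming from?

My best bet is the lengthwise cut. Pig jejunal submucosa has smooth and wrinkled regions side by side, and HUVEC viability can be much lower on wrinkled tissue despite equally low DNA. Check leftovers or photos to see whether your poor half is the wrinkled one.

Next, one half may be flipped, since the luminal face is denser than the abluminal one. One may also be mesenteric, with more fat and vessel holes. Less likely, one folds in the jar and retains detergent.

Label regions by appearance, notch both halves asymmetrically, record the mesenteric edge, and seed both faces of each, three discs apiece. If viability follows the region, cut across the gut so each piece contains both, then randomize and compare within each region. If it follows the face, always seed the better one. Otherwise, put medium soaked overnight with each half onto HUVECs on plastic. Toxicity calls for longer washes with the sheets held open.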